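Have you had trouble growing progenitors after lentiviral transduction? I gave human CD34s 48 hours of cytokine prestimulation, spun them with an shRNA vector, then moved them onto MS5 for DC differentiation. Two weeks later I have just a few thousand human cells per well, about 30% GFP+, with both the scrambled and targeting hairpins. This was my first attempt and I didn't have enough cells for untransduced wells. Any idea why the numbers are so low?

Poor growth after transduction is a common problem. With both hairpins affected, my best bet is cell loss from the transduction procedure, especially with crude supernatant, polybrene or a high vector dose. Use concentrated virus at an MOI around 10 to 20 on RetroNectin, omit polybrene, and wash the next day. I'd also shorten prestimulation to 24 hours in SCF, FLT3L and TPO, since longer culture can cost DC potential.

Next is the coculture itself, which you haven't yet validated. Use healthy, low-passage MS5 with fresh FLT3L (100 ng/mL), SCF (20 ng/mL) and GM-CSF (10 ng/mL). Input matters too: a few thousand cells could be reasonable from a small inoculum of adult CD34s. Shared hairpin toxicity is less likely, but would show as a steadily falling GFP+ fraction. The 30% itself is respectable.

Next time, run untransduced, mock-spun and scrambled wells, using 96-well plates with 2,000 to 5,000 cells each to spare material. Count live cells before seeding, and check counts and GFP on days 3, 7 and 14. Poor untransduced growth implicates the cells or coculture, loss in mock wells implicates handling, and loss only with virus implicates the vector preparation or dose.

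Keep any remaining wells until day 21, and harvest the stroma too, because progenitors burrow underneath. If numbers stay low, switch to cord blood and expand for a week before MS5.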